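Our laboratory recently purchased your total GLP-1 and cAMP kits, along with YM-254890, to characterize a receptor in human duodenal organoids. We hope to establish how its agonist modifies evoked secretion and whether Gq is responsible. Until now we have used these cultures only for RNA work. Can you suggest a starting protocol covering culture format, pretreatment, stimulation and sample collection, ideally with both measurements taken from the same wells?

Start with differentiated organoids in 48-well plates, measuring supernatant GLP-1 and lysate cAMP. Duodenal L cells are scarce, so first confirm detectable release with 10 µM forskolin plus 100 µM IBMX.

Wash away matrix and pretreat triplicate wells for 30 minutes with 1 µM YM-254890 or matched DMSO in HEPES saline containing 0.1% BSA. Keeping inhibitor present, stimulate for one hour in 100 µL with 1 or 10 mM glucose, with and without agonist.

Collect supernatants on ice, spin and freeze. Immediately lyse cells in the cAMP kit's lysis reagent. Loss of the agonist's effect with YM-254890 supports Gq involvement, provided the inhibitor spares the stimulus-only response. Recheck this if you substitute forskolin/IBMX for glucose, since YM-254890 suppresses that secretion in GLUTag cells and might in organoids.

Bulk cAMP mostly reflects other cell types and fades quickly. If it is undetectable, use separate 15-minute wells with IBMX, which itself alters secretion.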